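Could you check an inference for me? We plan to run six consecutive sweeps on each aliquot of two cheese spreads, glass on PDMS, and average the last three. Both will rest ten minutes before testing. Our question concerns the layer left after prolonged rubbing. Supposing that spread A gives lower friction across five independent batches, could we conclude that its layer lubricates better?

A lucky batch would be most people's worry, but you have five independent ones.

Your design does resemble a risky one, in which a test alters its specimen and only the late readings are kept. That misleads whenever those readings stand in for the starting material. In spreads, sliding probably fuses droplets into a fat film, so late sweeps can understate the intact product's friction by an amount that depends on the recipe.

You, however, are asking about what remains after rubbing. Any breakdown is part of making the layer you want to measure. Average sweeps four to six as planned, and if the gap clearly exceeds the batch scatter, conclude that A's rubbed layer lubricates better under those conditions.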